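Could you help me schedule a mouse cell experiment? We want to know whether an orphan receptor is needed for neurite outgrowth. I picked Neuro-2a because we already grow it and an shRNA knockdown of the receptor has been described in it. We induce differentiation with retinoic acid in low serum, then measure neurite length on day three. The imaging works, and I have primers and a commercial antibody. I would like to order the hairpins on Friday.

Hold the order until you know that these cells make the receptor. A reported knockdown is weak evidence, because relative qPCR sets even a trace signal to one and an antibody may bind something else. Hairpins against an absent transcript will probably do nothing or alter neurites through other genes.

1. Find several Neuro-2a RNA-seq studies on unrelated topics, since these were not selected for a result about your receptor. Take their untreated or vehicle samples and note doubtful cell identities. Keep retinoic acid samples separate, as differentiation might switch the gene on.

2. For each sample, calculate parts per million as 1,000,000 × receptor value / total for mouse protein-coding genes. Repeat for Tbp, a modestly expressed housekeeping gene. Compare orders of magnitude, because counts, FPKM and TPM treat length differently. Trust a zero only where modest genes are well detected.

3. Make the main decision now. Values consistently below about one part per million mean that the receptor is probably unexpressed, and that agreement outweighs one functional paper. In that case, shortlist other neuronal lines.

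4. Test your stock and the alternatives, before and during differentiation, by intron-spanning qPCR. Include positive, no-reverse-transcriptase and no-template controls. Read the raw Ct values and calculate 2^−(Ct receptor − Ct Tbp). A Ct in the mid-thirties, or a lag of five or more cycles, is an approximate warning. Check protein after validating your antibody on positive and negative lysates.

5. Order hairpins once a line shows clear expression. Convincing expression in your differentiating cells overrides the public tables. Otherwise, change lines or compare overexpression with empty vector, which asks whether the receptor can drive outgrowth and leaves its necessity untested.

6. Accept a knockdown phenotype only with protein loss, agreement between independent hairpins and rescue by a resistant construct.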